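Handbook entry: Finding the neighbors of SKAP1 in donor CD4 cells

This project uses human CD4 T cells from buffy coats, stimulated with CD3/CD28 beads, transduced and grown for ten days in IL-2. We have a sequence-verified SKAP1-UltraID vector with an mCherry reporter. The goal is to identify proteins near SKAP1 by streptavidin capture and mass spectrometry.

The decisive choice is the biotin incubation. Our default is **500 µM for 16 hours**, because the customary 50 µM for 10 minutes may label nothing detectable in expanded primary T cells.

1. Verify the vector in a cell line using the customary pulse. If it works there and is expressed in donor cells, an empty T cell lane points to labeling conditions.
2. Transduce about 20% of the cells and sort for mCherry. This limits overexpression.
3. Leave cultures in ordinary biotin-containing medium, since deprivation can provoke stress and inflammatory responses.
4. Prepare untransduced cells and a size-matched inert fusion, such as UltraID-GFP, which mimics the bait better than free enzyme does. Match their activation states, and run everything with and without added biotin to reveal background.
5. Label at 37°C from an aqueous stock. Reaching 500 µM from 50 mM in DMSO would introduce 1% solvent.
6. On the first attempt, test both 50 and 500 µM at both 2 and 16 hours. The default rests on limited evidence, and the minimum exposure is unknown.
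7. Wash thoroughly before lysis, or leftover biotin will occupy the beads.
8. Select the smallest dose and briefest incubation that clearly exceed the unsupplemented lane and give bands unlike the control fusion's. Overnight labeling pools all encounters and may increase background.
9. Confirm that viability, CD69 and cytokine output are unaffected before scaling up, so that the map reflects healthy cells.
10. To track stimulation, label separate cultures in consecutive windows of 2 to 3 hours. Analyze total lysates too, because protein abundance shifts. Avoid switching to APEX for speed, as its peroxide can kill these cells.
11. Check for known partners such as ADAP, and repeat the screen, since hit lists can agree only partly.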